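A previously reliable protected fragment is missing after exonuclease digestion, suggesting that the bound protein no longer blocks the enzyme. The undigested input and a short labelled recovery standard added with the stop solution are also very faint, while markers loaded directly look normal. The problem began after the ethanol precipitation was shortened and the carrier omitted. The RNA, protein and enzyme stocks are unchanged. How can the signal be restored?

Restore the carrier and the original precipitation. The recovery standard is added after digestion, so its loss points to poor recovery and gives no reason to think protection has failed.

Add 20 µg glycogen or linear acrylamide, sodium acetate to 0.3 M and three volumes of ethanol. Chill at −20 °C for at least an hour, or overnight for very short fragments, then spin cold at full speed for 30 minutes. Rinse gently with cold 80% ethanol and avoid overdrying. Keep the supernatants until recovery is confirmed.

The input, standard and protected fragment should return together. If they stay faint, stop a reaction in formamide and EDTA and load it directly. Revisit binding only if the controls recover and the fragment is still missing.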